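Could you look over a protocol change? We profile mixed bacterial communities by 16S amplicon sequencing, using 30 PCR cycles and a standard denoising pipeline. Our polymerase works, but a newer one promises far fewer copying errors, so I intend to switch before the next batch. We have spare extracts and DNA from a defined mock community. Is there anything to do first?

Measure chimera formation before switching. Higher fidelity can come with several times more of these hybrid molecules. Denoising cuts base errors roughly tenfold, whereas software misses many chimeras.

1. Sequence the mock with both enzymes at 30 cycles and fewer.
2. Compute all two-parent chimeras of its known sequences.
3. Flag reads at least three bases closer to a chimera than to any reference, and calculate 100 × flagged reads / total reads.
4. Switch only if that percentage, denoised errors and yield from your extracts together favour the newcomer.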